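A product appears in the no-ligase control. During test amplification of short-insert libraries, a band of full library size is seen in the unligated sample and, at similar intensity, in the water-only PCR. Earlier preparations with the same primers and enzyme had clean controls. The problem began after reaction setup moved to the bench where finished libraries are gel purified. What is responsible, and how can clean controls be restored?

Carryover of finished libraries from the gel bench is almost certainly responsible. They carry both primer sites, and the equally strong water band places the contamination at PCR setup.

Move setup to a separate pre-PCR area with dedicated pipettes, racks, coat and filter tips. Discard water, primers and enzyme opened at the gel bench. Clean surfaces with fresh 10% bleach for ten minutes, then rinse, since ethanol does not destroy DNA.

Run several water controls and a positive control at your usual cycle number. If the band persists, replace the remaining reagents, including primer stocks. Once blanks are clean, repeat the no-ligase control. Remake libraries prepared since the move where possible, or check them for reads from earlier samples.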